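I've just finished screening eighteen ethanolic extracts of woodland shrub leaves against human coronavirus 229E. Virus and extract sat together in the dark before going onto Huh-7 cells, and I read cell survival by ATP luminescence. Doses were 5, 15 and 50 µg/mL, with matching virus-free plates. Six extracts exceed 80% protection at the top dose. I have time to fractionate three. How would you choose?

Choose by how far each outperforms its own pheophorbide A content. Most such extracts carry this chlorophyll breakdown product, and one part per thousand can make your top dose look excellent, even after dark incubation. Neither raw survival nor inspection of the major peaks will reveal that.

Assay all eighteen by HPLC at 650 nm, calibrated with authentic pigment. Test that standard under your exact screening conditions in three independent runs, sampling the steep region densely. Fit P(c) = c^h / (EC50^h + c^h), where h is the slope. Findings elsewhere are inconsistent, so verify that it protects at the levels you actually have.

For each dose, calculate excess as measured fractional protection minus P(dose × pigment mass fraction). Judge each dose-dependent extract at its lowest non-toxic dose exceeding 80% protection, and dilute further if the prediction saturates. Require an excess larger than assay noise, initially about ten percentage points, allowing also for prediction error.

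Take the three largest qualifying excesses, and confirm that they survive partitioning between ethyl acetate and water before running columns.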